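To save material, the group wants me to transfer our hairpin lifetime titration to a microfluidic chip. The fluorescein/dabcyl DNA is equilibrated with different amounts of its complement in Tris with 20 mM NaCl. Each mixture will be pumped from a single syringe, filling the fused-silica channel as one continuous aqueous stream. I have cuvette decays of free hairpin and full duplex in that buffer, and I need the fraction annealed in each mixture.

These decays will arise from hairpins and duplexes passing through the laser focus, each contributing to the amplitude in proportion to its abundance. My references apply as long as the two species emit on the chip as they do in the cuvette.

When would I doubt that? In perfluorodecalin/perfluorooctanol droplets, low salt can distort a hairpin's decay without any warning from cuvette measurements, and there I would begin at 150 mM NaCl. But my channel holds only aqueous solution. There is no oil interface, so that reason for adding salt does not apply. Changing it could also shift the hybridisation equilibrium I was asked to measure.

I will keep the 20 mM buffer and the existing references. As on any new setup, I will record the instrument response, a buffer blank and the two endpoint samples. Then I will normalise each reference's amplitudes to one and fit F = (1−α)F_start + αF_product, convolved with that response. After inspecting the residuals, I can report α as the fraction annealed.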